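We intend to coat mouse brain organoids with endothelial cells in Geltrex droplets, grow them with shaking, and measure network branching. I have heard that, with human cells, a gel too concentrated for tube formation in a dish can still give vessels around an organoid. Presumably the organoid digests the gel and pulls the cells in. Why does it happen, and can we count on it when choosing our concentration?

**What happens.** Human brain endothelial cells alone make dense networks in 40% Geltrex and hardly join up in 80%. Embedded with cerebral organoids at 80%, they nevertheless yield cultures with surface networks.

**Why.** Your explanation is plausible, but goes beyond the evidence. Droplets do shrink in culture, more slowly when the gel is denser, and loss of gel could carry cells to the surface. Signals from the organoid, or its own endothelial cells, could also be responsible. Shrinkage alone does not distinguish these accounts.

**What to do.** Choose the gel on shaken organoids. A dish assay omits both the tissue and the handling. In the human system, 60% generally branches more but breaks easily during collection and shaking, while 95% gives wide, sparse, interrupted vessels. That ordering describes a line able to form networks by itself, and mouse tissue needs a separate comparison.

1. Set up about ten organoids in each of three groups: 80% gel with endothelial cells, 60% with an equal dose, and 80% with none added.
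2. For 80%, mix 50,000 cells in 5 µL of cold suspension with 20 µL of cold Geltrex per organoid. For 60%, use 10 µL of suspension and 15 µL of gel.
3. Embed and set for 30 minutes at 37°C. Human organoids are embedded on day 8, so adjust the timing to your mouse protocol.
4. Give every group one part endothelial medium to seven parts organoid medium, with 50 ng/mL VEGF.
5. Shake at about 85 rpm, which for human tissue runs from day 11 to day 40. Record breakages from collection onward.
6. Stain for CD31 at the endpoint, using the group without added cells to judge their contribution.

Keep 80% in your mouse pilot even if it fails in a dish, and prefer 60% only if its droplets last and its organoids carry better networks.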